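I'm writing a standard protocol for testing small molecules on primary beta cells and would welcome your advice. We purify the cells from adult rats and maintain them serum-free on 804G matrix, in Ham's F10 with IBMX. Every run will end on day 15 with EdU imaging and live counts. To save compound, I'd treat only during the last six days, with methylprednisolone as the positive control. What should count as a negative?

Fixing the readout date and counting back to the first dose is common practice, but here it starts treatment after your positive control has stopped working. Methylprednisolone raises DNA synthesis when introduced by day 3. From day 6 onward the cells, though viable, do not respond, and you would be starting on day 9. Your other molecules may or may not share that limit, so their negatives would be uninterpretable.

Spend the extra compound. Write the protocol so that test molecules, vehicle and 1 µM methylprednisolone all go in on day 1, just after a baseline live count. Specify a change of medium and compound every 72 hours, 10 µM EdU over days 12–15, and a second count at the end. Under this regimen the steroid's effect on DNA synthesis lasts to your imaging day, and its wells grow about 1.5-fold.

Any run that starts late and finds nothing should be repeated with early dosing. Record a molecule as negative for expansion at its tested dose when it was present from day 1 and failed to increase numbers while the methylprednisolone wells expanded.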